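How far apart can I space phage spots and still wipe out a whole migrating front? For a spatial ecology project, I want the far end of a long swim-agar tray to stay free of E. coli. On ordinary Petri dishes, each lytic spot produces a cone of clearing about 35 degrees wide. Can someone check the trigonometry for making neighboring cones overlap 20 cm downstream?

Your cones may close before they overlap. Attractant remains wherever phage kills, luring survivors in from both sides. The front can reseal and continue, with just a thread of infection accompanying it.

Before choosing a spacing, follow one spot for 48 hours on an oil-overlaid 24-cm plate, starting bacteria in a corner 2 cm behind it. Use frame subtraction to plot the front's gap against distance. Treat the maximum gap as a tentative upper limit on spacing, then test neighboring spots together, because they may interact. Avoid models with exponential lysis timing or food doubling as attractant, which keep cones open.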